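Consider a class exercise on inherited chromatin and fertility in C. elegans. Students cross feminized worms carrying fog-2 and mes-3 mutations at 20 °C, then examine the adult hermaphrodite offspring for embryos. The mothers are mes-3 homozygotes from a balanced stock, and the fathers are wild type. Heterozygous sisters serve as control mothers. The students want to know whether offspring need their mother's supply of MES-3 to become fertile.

The usual approach blocks selfing with fog-2 at a standard temperature, which can miss sterility caused by sperm lacking H3K27me3. That paternal effect reportedly needs mes-3/+; fem-2(ts) mothers and is known to appear with feminization at 24 °C and offspring reared at 15 °C. Here, however, the fathers supply normally marked sperm, and the missing contribution is maternal. Loss of maternal MES-3 causes sterility without fem-2 sensitization. Proceed with fog-2 at 20 °C, compare the sterile fractions, and interpret sterility among the offspring of homozygous mothers as the ordinary maternal effect.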